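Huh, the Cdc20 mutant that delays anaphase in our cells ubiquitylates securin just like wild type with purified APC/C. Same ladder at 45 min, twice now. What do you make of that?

My first guess is that 45 minutes is an endpoint, so a slower mutant has time to catch up, especially with saturating Cdc20. I'd consider these in order:

1. The assay is hiding a rate or affinity defect. Sample at 0, 2, 5, 10 and 20 minutes, titrate Cdc20 down in threefold steps, and quantify loss of unmodified securin. Use phosphorylated APC/C, since Cdc20 binding depends on it.

2. The defect involves the checkpoint, which your purified reaction lacks. A mutant that is released slowly from the mitotic checkpoint complex would look just like this. Test it by adding back checkpoint proteins, or compare Mad2 and BubR1 in Cdc20 immunoprecipitates.

3. Another substrate is affected. Slow cyclin B1 or cyclin A destruction can also delay anaphase, so try those, particularly if the mutation lies near a degron binding site.

4. The mutant is less abundant or differently regulated in cells. Blot mitotic cells against wild type, and compare lines with matched expression.

Alongside the time course, film cells in about 0.5 µM reversine. If the difference from wild type disappears, the delay depends on the checkpoint. If it persists, look at APC/C activation or Cdc20 levels. Should the purified assays all look normal, move to degradation in mitotic extract, which restores competing substrates and regulators.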